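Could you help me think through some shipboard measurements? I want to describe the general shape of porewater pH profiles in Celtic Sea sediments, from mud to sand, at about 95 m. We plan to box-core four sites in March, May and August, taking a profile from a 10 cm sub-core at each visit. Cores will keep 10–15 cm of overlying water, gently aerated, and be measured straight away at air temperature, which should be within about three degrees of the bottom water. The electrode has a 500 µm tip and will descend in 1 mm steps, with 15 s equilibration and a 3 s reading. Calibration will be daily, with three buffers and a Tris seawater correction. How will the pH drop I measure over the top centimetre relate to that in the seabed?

The pH drop originates in the seabed, where respiration and reoxidation of reduced compounds produce acidity near the surface, balanced by buffering and exchange with the water above. Box coring carries that structure aboard largely intact, provided the surface is undisturbed. Decompression from 95 m has little direct effect on pH and should release no gas from ordinary shelf sediment.

On deck, the profile could begin adjusting to new conditions. Three degrees shifts pH by roughly 0.05 units, but does so throughout the core, mostly cancelling in the difference. Aeration can remove some CO2 from the overlying water, especially in August, although gentle bubbling over a short time should shift it by only hundredths to about a tenth of a unit. The likely drop is several tenths or more. Diffusion takes roughly a day to reorganize a centimetre, whereas profiling it takes about three minutes. Coring also stops current-driven flushing of permeable sand, so the gradient there can sharpen with waiting, but prompt measurement limits this.

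At the electrode, the 500 µm tip and 1 mm steps smooth the finest features while resolving a centimetre-scale decline. With a normally responding sensor, 15 seconds leaves little lag between small steps. The buffers establish the slope, and the Tris correction addresses the seawater offset, which largely cancels in a difference anyway.

Finally, one track leaves the rest of the core unsampled. Burrows and organic patches could change the drop by roughly a tenth or two, enough to confuse small seasonal differences. They are unlikely to erase a pattern recurring across twelve profiles, and general shape is the stated aim.

The measured drop should therefore be a fair approximation of the seabed drop in direction, size and shape, with slight smoothing and somewhat less certainty in the cleanest sand. Differences between individual visits should not be assigned to season alone.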